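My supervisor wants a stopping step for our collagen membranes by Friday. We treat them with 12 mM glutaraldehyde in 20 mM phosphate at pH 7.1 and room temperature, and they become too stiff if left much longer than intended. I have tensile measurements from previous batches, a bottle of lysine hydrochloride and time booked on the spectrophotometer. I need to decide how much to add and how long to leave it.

My instinct is to swamp the aldehyde, but I would be adding chloride mole for mole. Salt appears to slow this reaction, enough that 200 mM lysine can develop color more slowly than 20 mM. High doses can still finish at the same color, so I need to measure speed separately.

My provisional choice is 50 mM for thirty minutes. I should expect only around three quarters apparent conversion, with some continued cross-linking, so washing stays in the protocol.

1. I'll adjust the stock to pH 7.1 and prepare replicates at 20, 50, 100, 150 and 200 mM, using our glutaraldehyde level, buffer, background salt and temperature. I'll check that the pH holds.

2. I'll include 50 mM lysine hydrochloride with 150 mM NaCl. If this slows toward the 200 mM curve, salt contributes, although I won't know whether chloride itself or ionic strength is responsible.

3. I'll read baseline-corrected absorbance at 437 nm every five minutes for half an hour, then at one and 24 hours. Membranes stay out because they scatter light.

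4. I'll take the late value shared by several high doses as A∞ and calculate X(t) = A(t)/A∞. Using each curve's own endpoint would flatter a low dose that never finishes.

5. I'll select the highest conversion within the time the membranes tolerate, counting treatment and quench together. Switching to free-base lysine and neutralizing with hydrochloric acid would just restore the chloride.

6. I'll quench and wash real membranes and check that their stiffness stays constant. Since timing matters, I'll also assay residual aldehyde.

The evidence for 50 mM is thin, and saline or slow diffusion through thick material could move the optimum. Colorless adducts also go unseen. I'll compare the curves without imposing a rate law, and believe the aldehyde assay if it contradicts them.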